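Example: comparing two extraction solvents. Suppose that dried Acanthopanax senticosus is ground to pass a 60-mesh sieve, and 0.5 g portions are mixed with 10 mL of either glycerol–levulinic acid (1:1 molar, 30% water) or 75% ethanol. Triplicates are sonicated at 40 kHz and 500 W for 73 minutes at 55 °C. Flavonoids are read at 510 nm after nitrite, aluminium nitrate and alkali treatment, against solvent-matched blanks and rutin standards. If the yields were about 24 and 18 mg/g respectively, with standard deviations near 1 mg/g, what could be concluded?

Under these conditions, the glycerol–levulinic acid mixture gives about a third more total flavonoid, measured as rutin equivalents, than 75% ethanol. The advantage is about 6 mg per gram of dried plant.

The difference is large compared with the scatter. With three extractions per solvent and standard deviations near 1 mg/g, its standard error is about 0.8 mg/g. This gives a t value of about 7 on four degrees of freedom and a 95% confidence interval of roughly 4 to 8 mg/g, so chance is an unlikely explanation.

The comparison is also fair. Both solvents receive the same powder, liquid-to-solid ratio, temperature and sonication. The solvent-matched blanks and standards allow for each liquid's own absorbance and its effect on colour development. Rutin equivalents are the appropriate unit because the colour reaction gives a pooled response from flavonoids and related phenolics.

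Might the powder be too coarse for the solvents to reach its interior? A 60-mesh sieve passes particles up to about 0.25 mm across, so the centre of even the largest is only about 0.125 mm from the surface. For small molecules in warm, wetted plant tissue, diffusion over that distance takes roughly minutes to tens of minutes, and the extraction lasts 73 minutes with ultrasound assisting it. Both solvents also face the same particle size, and any remaining penetration limit should weigh more on the more viscous glycerol mixture, which nevertheless gives the higher yield. The sieve therefore cannot reasonably explain its lead, and finer grinding is unnecessary for this comparison.

Glycerol–levulinic acid is the more effective of the two solvents in this procedure, yielding about 24 mg/g against 18 mg/g.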